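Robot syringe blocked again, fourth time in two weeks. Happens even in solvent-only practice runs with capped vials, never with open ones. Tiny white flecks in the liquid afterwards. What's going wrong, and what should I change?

The needle is almost certainly coring the septa, and the white flecks are bits of silicone or PTFE. Solvent-only runs rule out the samples, and open vials being fine points to the piercing.

Replace the needle or syringe first, because a blunt, burred or bent tip will keep cutting plugs. Choose a conical side-port needle (point style 5), around 23 gauge if your robot accepts it. Its closed tip pushes the septum aside, whereas a conical needle that opens at the bottom can still clog. Check that the needle lands centrally, reduce the penetration speed, and avoid overtightening caps, which stretches the septum. Use fresh caps each run and cut down on repeat punctures.

To confirm it, pierce a few capped vials of clean solvent twenty times each and look for flecks against a dark background, comparing the old needle with the new. If they still shed with the new one, try different caps and have the alignment and needle guide checked. Meanwhile, run with open vials or thin foil seals if evaporation allows.

You may rescue the blocked syringe by removing the plunger and flushing from the barrel end, or by using a cleaning wire. Don't force it, as the glass can split. Rinse out the wash reservoirs too, since stray flecks can block the replacement.

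Pre-slit septa also reduce coring, but lose volatile solvent faster and still expose silicone, so check a full blank for siloxanes if these samples are going to MS. If you vortex pierced vials with MTBE, which extracts siloxanes, use plain PTFE discs with the side-port needle instead. They don't reseal, so keep vials cold and process them promptly.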